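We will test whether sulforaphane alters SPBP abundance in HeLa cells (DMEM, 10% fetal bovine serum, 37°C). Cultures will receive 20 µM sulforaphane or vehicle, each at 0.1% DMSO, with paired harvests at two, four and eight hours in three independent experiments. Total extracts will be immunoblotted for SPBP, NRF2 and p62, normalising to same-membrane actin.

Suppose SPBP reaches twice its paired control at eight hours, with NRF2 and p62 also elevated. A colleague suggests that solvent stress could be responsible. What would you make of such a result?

Solvent stress could explain the difference if treated cultures received more DMSO, but both arms contain 0.1% and are harvested together. Any effect of DMSO alone is therefore already in the control against which the doubling is measured. HeLa cells also tolerate this concentration well over eight hours, making a substantial interaction with the drug unlikely. The rises in NRF2 and p62 fit sulforaphane's known action, since it modifies KEAP1 and stabilises NRF2, which induces p62, although they do not establish that SPBP is an NRF2 target.

If consistent across the three experiments, the result means that sulforaphane increases SPBP abundance about twofold by eight hours.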